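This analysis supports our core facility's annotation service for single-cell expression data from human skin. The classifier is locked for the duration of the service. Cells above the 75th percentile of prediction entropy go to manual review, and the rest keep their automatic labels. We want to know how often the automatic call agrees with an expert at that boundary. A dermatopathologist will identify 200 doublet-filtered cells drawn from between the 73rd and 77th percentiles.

Because the classifier is locked, these labels will never become training data. Sampling around a moderate uncertainty percentile is harmful when it supplies the examples a model learns from, where it can underperform random selection. Here that band is exactly the population we want to describe, so sampling will proceed as proposed.

We will draw 200 cells randomly within it, conceal the predictions from the expert, and report the fraction of matching calls with a 95% confidence interval. The estimate will apply only to cells near the review boundary.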